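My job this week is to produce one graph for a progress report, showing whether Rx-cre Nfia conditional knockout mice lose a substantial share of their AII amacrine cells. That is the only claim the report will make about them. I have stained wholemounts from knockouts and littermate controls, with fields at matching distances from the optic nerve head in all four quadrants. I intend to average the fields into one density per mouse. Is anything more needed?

Each of my averages will come from tissue with different degrees of deletion. With floxed Nfia, Rx-cre leaves large stretches of nasal retina with no NFIA at all, and other regions with sparse positive cells. That pattern comes from one colony, but I should assume ours may be uneven too. The occasional AII cells in partly depleted areas still make the protein, probably because they escaped recombination.

When would that hurt me? It would if I claimed that the remaining cells develop without Nfia, or treated a central dorsoventral section as fully deleted tissue. For questions like those I would need the nasal side identified and an NFIA co-stain. If nasal deletion proved more complete, I would try separate nasal counts against the same position in controls.

But the report says only that a substantial loss occurs. Deletion is extensive outside nasal retina too, and I can expect pooled counts to fall by roughly four fifths despite the cells that keep NFIA. I'll average across quadrants, plot one point per mouse and compare the genotypes.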